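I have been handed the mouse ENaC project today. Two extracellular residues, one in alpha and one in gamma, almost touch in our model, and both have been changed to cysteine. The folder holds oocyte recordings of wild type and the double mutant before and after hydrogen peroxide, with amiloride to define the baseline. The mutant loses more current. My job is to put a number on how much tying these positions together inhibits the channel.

Dividing by wild type is tempting, but wild type lacks both new thiols. Peroxide can strongly inhibit through just one unpaired cysteine, possibly by overoxidizing it, and I would be crediting that loss to the link. So I need both single mutants and a gentler reagent.

On all four constructs, I will first try 10 mM DTT for two to five minutes to reveal existing bonds. Fresh oocytes then get the key treatment: 1 µM copper sulfate for about 40 seconds, a wash, and 10 mM DTT for one minute. I want a change confined to the double mutant that outlasts washing and reverses with DTT. That dose rests on one cysteine pair, so wild type goes first.

Other oocytes get 0.045% peroxide for three minutes, a minute of washing and two of DTT. Extra, irreversible loss in a single mutant would expose the side reaction.

With R as amiloride-sensitive current after divided by before, inhibition is approximately 1 − R_double × R_wildtype / (R_single1 × R_single2). I will report it as a whole-cell effect, using whichever reagent leaves my controls quietest.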